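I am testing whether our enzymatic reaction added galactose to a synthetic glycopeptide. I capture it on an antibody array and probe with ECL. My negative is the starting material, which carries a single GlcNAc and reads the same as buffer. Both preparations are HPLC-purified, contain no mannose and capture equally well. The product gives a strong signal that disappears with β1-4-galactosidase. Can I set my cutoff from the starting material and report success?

Yes, go ahead. Controls can mislead when they are high-mannose yeast proteins, which ECL, GSL-1 and EEL may bind strongly enough to hide real positives. Labs report mixed results on that, so any control should be checked against buffer, as you have done. Your materials contain no mannose, and your negative is measurably blank. Set the cutoff at the mean of replicate starting-material wells plus three standard deviations. If the product exceeds it, report it as galactosylated, citing the loss of signal with galactosidase as support.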